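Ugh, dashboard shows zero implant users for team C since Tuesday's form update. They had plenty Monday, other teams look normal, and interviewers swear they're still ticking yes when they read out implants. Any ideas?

My bet is that the update changed the implant variable or its coding, and team C is on a different version or language. Submit a test yes from one of their tablets and check the raw server export.

- If the yes is there, look for a renamed field, moved group or new code, then fix the dashboard mapping and rerun.
- If it's there but the derived current method is blank, repair that calculation and recompute.
- If it's missing or saved as no, check skip logic and translated choice labels. Swapped labels can be recoded, but discarded answers need callbacks.

Back up the tablets and sync before replacing any forms. Until it's fixed, have team C record implant answers on paper with respondent IDs.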